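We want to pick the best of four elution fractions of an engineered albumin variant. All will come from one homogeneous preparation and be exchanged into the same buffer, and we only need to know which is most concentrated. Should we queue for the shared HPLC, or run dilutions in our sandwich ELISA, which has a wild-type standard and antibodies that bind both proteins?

**Best answer:** Your calibrator and samples are different forms, and detectors can favour one form. Staining for TEX14, for instance, misses many young bridges between ovarian germ cells, so maturation looks like multiplication. Likewise, a sandwich ELISA can misread a variant about fourfold despite matching affinities, possibly because capture changes the detection site. That is why comparisons between variants need a standard for each.

To upset a ranking, though, the form must differ between samples, and yours all contain the same one. Your readings may well be off by a common factor, but the highest will still be highest. Use the ELISA with its wild-type standard, and pick the top fraction.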